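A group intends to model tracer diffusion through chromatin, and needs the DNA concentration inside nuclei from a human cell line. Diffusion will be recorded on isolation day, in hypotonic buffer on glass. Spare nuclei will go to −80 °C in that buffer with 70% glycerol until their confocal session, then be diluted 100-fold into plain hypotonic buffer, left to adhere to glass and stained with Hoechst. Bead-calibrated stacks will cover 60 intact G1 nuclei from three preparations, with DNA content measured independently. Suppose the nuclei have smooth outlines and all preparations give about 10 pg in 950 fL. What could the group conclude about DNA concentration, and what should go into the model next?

Ten picograms in 950 fL is about 10.5 mg/mL. The mass is high for a diploid G1 nucleus but plausible for an aneuploid line, and its independent measurement removes any dependence on Hoechst brightness. Bead calibration limits axial distortion, and selecting G1 nuclei avoids mixing replication states. Hypotonic swelling and flattening on glass would matter for a claim about living cells, but the tracers will be recorded under those conditions too.

What differs is the history of the nuclei. Diffusion is recorded in fresh ones, while volume comes from ones that have been through 70% glycerol, cold storage and a steep dilution. Glycerol can first draw water out, dilution can drive it back in, and the chromatin and lamina may not return to their original state, especially if proteins or residual cations are lost. A nucleus that began at 600 fL and ended at 950 fL could look smooth and retain all its DNA, yet its concentration during the diffusion recording would have been nearly 17 mg/mL. All three preparations would agree because all received the same treatment. The dilution leaves only 0.7% glycerol, which essentially restores the buffer but does not show that volume recovers.

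Wrinkled outlines or disagreement between preparations would have suggested damage, although even that could arise from either isolation or storage. Their absence cannot exclude uniform swelling or shrinkage. This is only a risk, but a 15% increase in diameter lowers concentration by about a third, and the model would absorb that error into its estimate of how strongly chromatin obstructs tracers.

The group could conclude that stored, recovered nuclei average about 10.5 mg/mL DNA. Before using that value, they should take the same calibrated stacks of fresh G1 nuclei on an isolation day, under the diffusion conditions. If the volumes match, 10.5 mg/mL goes into the model. If they differ, the model should use the measured DNA mass divided by the fresh volume.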